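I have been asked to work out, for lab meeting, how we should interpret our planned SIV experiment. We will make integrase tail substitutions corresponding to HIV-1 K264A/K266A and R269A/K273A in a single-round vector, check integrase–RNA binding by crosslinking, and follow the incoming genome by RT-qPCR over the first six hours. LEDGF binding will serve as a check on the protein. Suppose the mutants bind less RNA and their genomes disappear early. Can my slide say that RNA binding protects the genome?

What catches my eye is where we borrowed these substitutions from. In the isolated HIV-1 C-terminal domain, both pairs impair binding to the host protein INI1 about as much as binding to TAR RNA. Acidic residues of INI1 might stand in for RNA phosphates at the same contacts, or some substitutions might upset the fold. SIV need not behave identically, so I have to test its domain's partners before calling our mutants selective.

Crosslinking will tell me only about RNA. LEDGF will not fill the gap, since HIV-1 W235E binds it well with almost no INI1 binding left.

First, I need triplicate INI1 pull-downs with our full-length mutants and wild-type SIV integrase. Beside them go HIV-1 wild type, W235F, which keeps binding, and W235E, which loses it. Amounts must be equal and subsaturating, or a weak binder could look normal. This experiment has the most bearing on my slide.

Second, if a mutant binds near wild type while W235E fails, I will immunoblot its particles for INI1. I cannot read what happens within GagPol or a particle from the behaviour of an isolated domain.

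Third, to compare the two losses, I can run parallel Alpha proximity assays on the isolated domain with TAR and INI1, starting from the HIV-1 conditions. That means INI1 residues 183–304, since 183–265 binds poorly, and 100 mM NaCl, since 500 mM weakens TAR binding and spares INI1 binding.

Fourth, I will check the domain's other known partners, adding SAP18 because W235E weakens that interaction in HIV-1.

If both mutants lose INI1, we can look for one that loses only RNA, though we could come up empty. I will propose the pull-downs at lab meeting. Until we have a selective mutant or independent evidence, my slide will say, "Early degradation would show that this region of integrase matters for genome stability."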